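The dye DiI is meant to outline cell membranes so that protrusions can be counted. I've been reading that it poorly fills the very thin tubules induced by one overexpressed protein, possibly because it favours some membranes over others. Staining every dish identically then shortchanges the dishes with tubules. What I take from this is that uniform handling cannot make a comparison fair if the treatment produces a form that the label overlooks.

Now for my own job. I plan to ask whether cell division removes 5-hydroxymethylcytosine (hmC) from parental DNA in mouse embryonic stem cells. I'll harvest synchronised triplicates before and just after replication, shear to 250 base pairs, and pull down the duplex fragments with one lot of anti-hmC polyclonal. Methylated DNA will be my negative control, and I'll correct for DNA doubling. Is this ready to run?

My treatment also changes the target's form, and a probe blind to the new form would report a disappearance. The antibody is my DiI, and freshly copied CpGs are my tubules. An hmC that faced methylcytosine (mC) now faces plain C. I could announce removal with every parental hmC still in place.

The analogy can't tell me which pairing is overlooked, but one polyclonal is known to bind hmC/mC and hmC/hmC while scarcely binding hmC/C, even at high concentration. Nobody knows why, and the evidence covers only short probes. It scarcely binds mC/mC either, so my control would look perfect.

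So I'm not ready. I'll titrate my lot against matched hmC/C and hmC/mC duplexes on a cold native gel. For the experiment itself, I'll denature every sample before the pull-down and add an IgG control.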